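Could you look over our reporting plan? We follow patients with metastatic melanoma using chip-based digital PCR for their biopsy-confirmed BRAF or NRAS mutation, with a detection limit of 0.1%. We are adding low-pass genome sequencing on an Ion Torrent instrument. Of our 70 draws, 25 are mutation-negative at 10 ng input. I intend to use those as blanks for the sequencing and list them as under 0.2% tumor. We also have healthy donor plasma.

Please treat those 25 as unknowns. A chip interrogates one locus, just as droplets do, so some of your blanks could contain substantial tumor DNA.

1. Build an ichorCNA normal panel on your Ion Torrent workflow, reserving some donors.
2. Determine your floor from the reserved donors and from patients with separate evidence of low burden. This matters most, and donors alone may set it too low. Estimates sometimes settle near 5%, even at 6× with low-purity settings, whereas elsewhere they sink below 3% or to zero. You cannot borrow another lab's value.
3. Correlate sequencing with PCR within each quartile of positive allele fractions. Mark any flat lower range as unquantifiable, and remember that zero does not prove absence.
4. Flag negatives well above the floor as possible PCR misses. Look for matching copy number changes in tissue and adjacent draws, and review the scans.
5. Calculate the chance of loading no mutant copies as exp(−300 × ng analyzed × expected allele fraction). At 10 ng and 5%, it is exp(−150), which excludes sampling as the explanation.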